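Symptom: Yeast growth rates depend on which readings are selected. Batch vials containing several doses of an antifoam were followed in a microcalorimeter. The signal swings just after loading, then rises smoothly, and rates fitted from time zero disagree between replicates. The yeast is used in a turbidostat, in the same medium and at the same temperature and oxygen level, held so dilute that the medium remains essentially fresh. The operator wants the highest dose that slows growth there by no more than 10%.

A quick fit from time zero would count the vial's thermal settling as growth, and could make an acceptable dose look inhibitory or the reverse. The remedy is a properly chosen window for the usual exponential fit.

First consider whether an early rate answers the question. It falls short when cultures go on to deplete their medium, because an additive may act on a later metabolic phase, or cause changes in maximal rate and nutrient affinity that cancel only at the starting nutrient level. Such cases need a phase-by-phase analysis of heat flow against cumulative heat. This yeast, however, is kept in essentially fresh medium. It never reaches those later conditions, and its early batch growth rate is the very quantity the operator needs.

1. Use a vial of sterile medium, loaded in the same way, to find how long the disturbance lasts. Discard that interval from every run.
2. Correct the remaining readings for the baseline. Check that medium with antifoam alone produces no appreciable heat.
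3. Plot ln P against time t, where P is heat flow. Select the earliest straight stretch that is well above the noise, ideally covering two or more doublings.
4. Fit ln P = a + μ·t to obtain the growth rate μ. Apply the same selection rule to all vials, even if their windows fall at different times.
5. Move both ends of each window slightly. If μ still drifts, repeat with a smaller inoculum so that more early growth occurs after settling.
6. Calculate percent inhibition as 100·(1 − μdose/μcontrol), with a confidence interval from the replicates.
7. Choose the highest dose whose upper confidence limit is no more than 10%.

Record the result as a limit for exponential growth in fresh medium, and confirm it from the turbidostat's dilution rate once dosing begins.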